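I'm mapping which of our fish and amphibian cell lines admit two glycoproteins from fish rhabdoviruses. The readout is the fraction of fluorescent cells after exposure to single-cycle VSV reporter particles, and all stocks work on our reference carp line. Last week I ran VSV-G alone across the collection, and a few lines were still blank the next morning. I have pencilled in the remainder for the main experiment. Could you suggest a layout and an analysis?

Put the blank lines back in. Your pilot cannot distinguish cells that fail to support the core from cells that merely exclude VSV-G, and the latter might admit your glycoproteins efficiently.

Seed equal cell numbers and give every line both test stocks, VSV-G, and another broadly active envelope using a different receptor. Include replicate, dose-matched envelope-free wells to define each line's background. Read negatives again at 72 hours, and dilute saturated conditions tenfold until they are unsaturated.

Reproducible signal from any envelope qualifies a line, and its remaining negatives then suggest entry blocks. Confirm a lone positive with a blocking antibody or receptor knockdown. If nothing works, leave the line unresolved pending an independent entry assay.

For each stock, calculate m = −ln(1 − p) from the positive fraction p, subtract the background m, and divide by stock volume to obtain T. A reasonable, though unvalidated, score is log10(T_line/T_carp); check that two doses agree. Give upper bounds for negatives. Plot VSV-G beside the others, because using it as a divisor inflates results wherever it enters poorly. Entry alone will not establish that the fish viruses replicate in these cells.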